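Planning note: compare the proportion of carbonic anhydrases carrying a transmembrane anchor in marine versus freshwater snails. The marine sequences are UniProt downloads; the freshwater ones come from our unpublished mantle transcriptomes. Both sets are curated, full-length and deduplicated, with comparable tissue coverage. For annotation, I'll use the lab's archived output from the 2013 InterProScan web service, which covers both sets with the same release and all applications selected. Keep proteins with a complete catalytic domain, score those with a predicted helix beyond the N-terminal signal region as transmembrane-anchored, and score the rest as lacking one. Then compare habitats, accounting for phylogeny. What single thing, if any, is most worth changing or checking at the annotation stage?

Truncated transcripts could lose C-terminal anchors, and uneven tissue sampling could favor different isoforms, but full-length sequences and comparable coverage answer both concerns. Shared ancestry is handled downstream. The remaining issue is whether an absent helix annotation means the same thing in both sets.

A common release with all applications selected suggests that it does. However, InterProScan could return precalculated matches for sequences it recognized, running the analyses afresh only for unfamiliar ones. Marine proteins already in UniProt at the time would have been eligible for that lookup, whereas the unpublished freshwater proteins would have been computed directly. Identical settings could therefore conceal two processing routes that divide almost exactly by habitat.

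This matters if the stored results omitted topology predictions such as TMHMM or Phobius. Whether the 2013 service did so is uncertain, and the concern rests on an incomplete recollection of its behavior. If it did, marine proteins would still have their catalytic domains and pass the filter, but would be scored as unanchored because no helix was reported. The result would be a spurious freshwater excess that phylogenetic correction could not remove.

A separate error arises because some carbonic anhydrases are GPI-anchored, and their cleaved hydrophobic tails can resemble transmembrane helices. That justifies screening terminal helices for GPI signals, although this misclassification at least follows the same rule in both habitats, while missing predictions could create the entire contrast.

The risk most worth removing is that "no helix" sometimes means "never assessed" in the marine set. Since recomputing is quicker than reconstructing the old service's behavior, keep the archived domain calls and redo the anchor calls for both sets together, directly from sequence, with any precalculated lookup disabled.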